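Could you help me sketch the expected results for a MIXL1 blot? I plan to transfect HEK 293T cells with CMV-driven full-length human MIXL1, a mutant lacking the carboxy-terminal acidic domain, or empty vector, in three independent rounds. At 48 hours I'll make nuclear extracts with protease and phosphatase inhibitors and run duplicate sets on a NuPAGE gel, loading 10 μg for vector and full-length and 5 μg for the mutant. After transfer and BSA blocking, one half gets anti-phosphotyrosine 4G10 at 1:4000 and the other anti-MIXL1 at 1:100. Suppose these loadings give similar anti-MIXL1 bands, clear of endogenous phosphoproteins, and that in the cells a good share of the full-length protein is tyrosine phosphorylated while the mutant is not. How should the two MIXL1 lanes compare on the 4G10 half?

I'll start with what reaches the membrane. The mutant lane gets half as much extract, but the anti-MIXL1 bands are similar, so the two lanes hold about the same amount of MIXL1. That is the comparison I need. The smaller load should mainly reduce the background of endogenous phosphoproteins, which are clear of the bands of interest anyway.

Could 4G10 stick to abundant MIXL1 whether or not it is phosphorylated? To erase the difference, that binding would have to rival specific recognition of a protein with a good share of its molecules phosphorylated. Even if MIXL1 made up a generous 1% of the extract, I would have only about 100 ng in the band. A well-established phosphotyrosine monoclonal at 1:4000 on a BSA-blocked membrane should show little binding to that much unmodified protein. The mutant also provides a similar amount of mostly identical sequence, so general stickiness would show up there. I would expect a faint trace at worst.

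I also wonder whether the phosphate could be lost during extraction. Tyrosine phosphatases work quickly, but cold handling and an inhibitor mix containing vanadate should preserve it, and phosphotyrosine tolerates ordinary electrophoresis and transfer. With so much phosphorylated protein to begin with, the loss would have to be nearly complete to hide the band.

So on the 4G10 half I would sketch a clear band in the full-length lane, aligned with full-length MIXL1 on the other half, and little or nothing at the mutant's lower position. The vector lane should lack both bands, and the endogenous bands should be roughly half as strong in the mutant lane. That pattern would show that the acidic domain is needed for the phosphorylation, although it would not place the modified tyrosine within that domain.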